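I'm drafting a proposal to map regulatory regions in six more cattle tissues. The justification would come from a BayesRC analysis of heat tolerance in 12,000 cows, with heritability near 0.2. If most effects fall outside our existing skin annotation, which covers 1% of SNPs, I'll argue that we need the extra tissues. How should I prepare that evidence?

Most effects could fall outside even if skin regions held every causal variant, as can happen with a perfect annotation in cattle simulations.

First generate several skin-only traits from those cows' genotypes, at your heritability and with varied, realistic effect numbers and sizes. Put them through the same BayesRC run. If they leave far fewer effects outside than heat tolerance does, cite the gap as possible signal for new tissues to explain. If they leave about as many, the counts argue neither for nor against expansion, so justify the tissues on other grounds.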